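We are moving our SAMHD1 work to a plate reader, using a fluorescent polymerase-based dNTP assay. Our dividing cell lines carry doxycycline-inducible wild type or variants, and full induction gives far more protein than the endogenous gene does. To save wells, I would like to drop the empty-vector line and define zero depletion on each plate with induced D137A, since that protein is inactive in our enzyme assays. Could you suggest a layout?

Keep the empty-vector wells, and build a D207N line as your catalytic null. D137A has an allosteric defect, and when strongly expressed it can pull dNTPs partway toward wild-type levels. Changing the promoter or detector does not remove that risk. If you set zero with it, weak variants could seem inactive and true nulls could seem to raise the pools.

Put extracts from empty vector, wild type, D207N and D137A on every plate. Give all lines doxycycline, and check that their SAMHD1 proteins reach comparable levels.

Convert fluorescence to dNTP per cell, then compute R = (empty vector − mutant) / (empty vector − wild type) for each nucleotide. Use separate inductions as replicates. Expect D207N near zero and D137A somewhere between zero and one.

Not every lab sees the same pattern, so devote your first plate to testing it, and cross-check a few extracts by LC-MS/MS. If D137A does deplete the pools, reduce doxycycline until expression approaches endogenous levels to learn whether the effect depends on abundance.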